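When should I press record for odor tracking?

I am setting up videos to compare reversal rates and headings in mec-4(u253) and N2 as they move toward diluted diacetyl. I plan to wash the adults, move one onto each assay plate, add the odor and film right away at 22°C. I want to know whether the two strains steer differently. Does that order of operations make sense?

Each of your tracks will come from an animal exploring a gradient with the whole plate to itself. Its headings and reversals are then extracted from successive frames, with no neighbors affecting its path.

That settles the timing. When mec-4(u253) worms are washed and plated as a group, they stay in clumps for some 15 minutes, and a sensible default there is to let every strain spread out before supplying odor. One worm cannot form a clump, so you have no such reason to pause.

Set each adult at the same starting position on unseeded agar and wick away its droplet. Put the diacetyl on one side and the same volume of solvent opposite, then begin filming. Keep the washing, source distance and recording length alike for both genotypes, and film some animals with solvent alone to detect a directional bias in the rig. Calculate reversals per minute and heading relative to the source for each animal, treating that animal as one replicate.

Your order is fine, so add the odor and record straight away.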